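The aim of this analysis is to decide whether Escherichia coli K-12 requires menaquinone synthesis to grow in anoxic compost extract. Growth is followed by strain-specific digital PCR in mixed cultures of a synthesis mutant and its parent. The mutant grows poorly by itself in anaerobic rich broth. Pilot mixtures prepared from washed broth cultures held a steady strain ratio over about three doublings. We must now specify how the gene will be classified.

The primary comparison will use cells precultured with limiting menaquinone. The pilot cannot settle the question, because a starting pool Q permits roughly log2(Q/Qmin) doublings, where Qmin is the minimum needed in extract. That minimum may be lower than in broth, so the broth defect does not demonstrate an exhausted pool.

We will check the mutant's requirement in anaerobic defined medium, then select a dose that reduces yield while maintaining viability. Each strain will be grown separately at limiting and ample doses. Matched mixtures will enter extract with or without an independently titrated menaquinone supplement. We will estimate each strain's doublings as log2(final copies/initial copies), sampling through serial transfers to detect late plateaus.

A deficit restricted to the depleted mutant and corrected by supplementation will be classified as a probable requirement masked by carryover. Failed rescue will prompt checks of starvation injury, delivery, and pathway intermediates. Parity over many generations will indicate dispensability, subject to confirmation in monoculture because the parent might feed the mutant.

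Evidence for such masking is narrow and indirect, so these controls will test whether it applies here.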